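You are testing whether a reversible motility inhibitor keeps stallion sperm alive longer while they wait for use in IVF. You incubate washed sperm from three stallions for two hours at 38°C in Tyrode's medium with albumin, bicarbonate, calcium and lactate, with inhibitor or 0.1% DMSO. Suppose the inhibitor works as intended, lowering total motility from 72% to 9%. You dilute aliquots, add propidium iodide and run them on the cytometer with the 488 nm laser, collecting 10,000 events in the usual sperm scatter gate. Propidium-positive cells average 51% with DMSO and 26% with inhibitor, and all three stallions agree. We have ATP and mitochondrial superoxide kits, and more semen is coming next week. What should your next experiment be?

The control numbers need reconciling first. If 72% of sperm are swimming, no more than about 28% should have broken membranes, yet the cytometer reports 51%. The treated value of 26% is about what healthy controls should give, so the surprise lies in the DMSO sample.

DMSO at 0.1% is unlikely to kill that many cells, and killing would have lowered motility too. The inhibitor might quench fluorescence or reduce dye entry, but neither explains excess positives in a tube without it. Dilution can shock sperm after motility has been scored, which remains possible, although it would have to harm controls selectively.

The medium offers a more natural reason for selectivity. Albumin, bicarbonate and calcium promote capacitation-related surface changes, and these can make live sperm stick together head to head. Swimming brings those heads into contact, so immobilised sperm should clump less, while dead sperm would mostly stay single.

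The scatter gate removes debris, but it also removes clumps. Collecting a fixed 10,000 events then hides the loss, because the instrument simply runs longer. Start with 26 dead and 74 live sperm, lose about two thirds of the live ones into aggregates, and the remainder reads 51% dead without any additional death. All three stallions could share that bias. ATP and superoxide measurements would not resolve it, since stopping the flagellum could change both regardless of survival.

Next week I would repeat the incubation and score viability by fluorescence microscopy, using propidium iodide and a nuclear counterstain on gently mixed, undiluted samples, counting sperm inside clumps as well as free ones. As the one check, run matched aliquots through your usual cytometry with counting beads. I expect controls to show fewer live single cells per microlitre without more dead ones, with the missing sperm alive in clusters. I am confident the present result does not establish protection, and moderately confident that clumping explains it, so the kits can wait.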